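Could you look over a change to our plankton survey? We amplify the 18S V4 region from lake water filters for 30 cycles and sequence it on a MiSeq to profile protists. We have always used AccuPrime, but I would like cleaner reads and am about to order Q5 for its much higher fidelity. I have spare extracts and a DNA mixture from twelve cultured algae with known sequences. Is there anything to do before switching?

Measure chimeras first. Fidelity describes wrong bases, whereas chimeras form when unfinished strands prime on related templates, so a more accurate enzyme can make several times more. Denoising removes most base errors, but chimera callers miss many chimeras.

Amplify your algal mixture with both enzymes at 30 cycles and fewer. Generate every two-parent chimera from the references, and calculate the percentage of reads at least three bases closer to a chimera than to any reference. Choose on that percentage, denoised errors and yield, since rankings for 16S may not hold for 18S.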